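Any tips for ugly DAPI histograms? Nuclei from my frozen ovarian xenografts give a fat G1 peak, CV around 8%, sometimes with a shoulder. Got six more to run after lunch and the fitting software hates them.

My best bet is uneven staining from too many nuclei and too much debris, made worse by a fast flow rate. Try these on leftovers before thawing the other six.

1. Check the instrument. Run alignment beads or control nuclei on the lowest flow rate, with DAPI on a linear scale. If their CV exceeds about 3%, clean and prime it. Keep samples to around 200 events per second.

2. Saturate the staining. Count and adjust to about 1 million nuclei per mL in buffer with 0.1% NP-40 or Triton X-100 and 10 µg/mL DAPI. Leave for 30 minutes on ice in the dark and run without washing. If DAPI drifts against time, let the signal settle before recording.

3. Prepare them gently. Trim away necrotic tissue, since degraded DNA smears G1 to the left. Mince the rest while barely thawed in ice-cold buffer, avoid vortexing, and filter through 30 to 40 µm mesh just before running.

4. Clean up the gating. Select singlets on DAPI area versus width and collect at least 20,000. If your software models debris and aggregates, leave those events in for the fit.

The shoulder could also be real, because xenografts contain mouse stroma, whose nuclei have slightly less DNA than diploid human ones and can overlap a near-diploid tumor peak. Run mouse spleen nuclei alone, then spike some into a tumor aliquot before staining. If the shoulder grows, it's probably host. A reproducible extra peak away from mouse G1 suggests a tumor population, so fit it separately.

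If the CV stays near 8%, keep the remaining tumors frozen until a test piece looks better, ideally under 5%. If they must run today, save half of each and report clearly resolved ploidy peaks only, as S-phase estimates are unreliable at that width.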